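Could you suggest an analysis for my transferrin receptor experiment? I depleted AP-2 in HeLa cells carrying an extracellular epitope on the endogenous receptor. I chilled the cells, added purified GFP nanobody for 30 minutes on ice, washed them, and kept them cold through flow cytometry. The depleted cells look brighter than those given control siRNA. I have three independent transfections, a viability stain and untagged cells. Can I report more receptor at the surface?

Yes, provided the usual controls hold. Brightness becomes misleading when cells take up label over a long period, as in an animal that secretes nanobody continuously. Internalized receptor can then supply most of the light, and blocking uptake can dim the cell. Your cells met the nanobody only on ice and stayed cold, so endocytosis was effectively stopped. Your signal reports surface receptor, and the standard analysis applies.

1. Gate on single, viable cells, since damaged cells admit nanobody.
2. Take the median green intensity of each sample and subtract that of identically stained untagged cells.
3. Divide the corrected depleted value by the corrected control value within each transfection.
4. Report the three ratios and their spread, treating each transfection as one replicate.
5. Confirm the knockdown, check that the nanobody concentration is saturating, and make sure cell size has not shifted much.

A ratio consistently above one means more surface receptor per cell, which fits reduced uptake after AP-2 depletion. You need no correction for an internal fluorescent pool.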